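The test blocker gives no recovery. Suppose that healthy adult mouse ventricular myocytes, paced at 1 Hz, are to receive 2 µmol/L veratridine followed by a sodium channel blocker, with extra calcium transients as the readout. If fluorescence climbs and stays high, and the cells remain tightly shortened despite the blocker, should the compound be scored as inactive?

Such traces can arise from too much veratridine, since higher doses appear to cause irreversible calcium overload and hypercontracture. Cells beyond rescue cannot show whether a blocker works. In this preparation, 20 nmol/L already induces unpaced transients within minutes, and sodium channel blockers reduce them.

Run vehicle, 20 nmol/L and 2 µmol/L on a few separate cells from the same isolations for the complete protocol time. Score unpaced events and hypercontracted cells. Retest the compound at a dose where events stay above vehicle and the cells survive.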